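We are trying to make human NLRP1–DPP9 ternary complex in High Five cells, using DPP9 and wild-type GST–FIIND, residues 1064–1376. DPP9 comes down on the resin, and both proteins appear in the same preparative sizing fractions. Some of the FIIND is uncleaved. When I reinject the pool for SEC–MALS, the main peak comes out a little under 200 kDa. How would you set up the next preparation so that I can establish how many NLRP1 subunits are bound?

Most people would first try to improve FIIND cleavage. That will not rescue the complex, because cleaved ZU5 and UPA remain one stable particle, melting near 70 °C. Ternary assembly requires an additional, free UPA, which cells normally release by degrading NLRP1's N-terminal portion. You need to express that UPA separately.

Your present mass fits bare DPP9 dimer. FIIND alone binds well enough to copurify, but it exchanges rapidly, with a Kd of about 2–4 µM. Occupancy is F/(Kd + F), where F is free FIIND, so dilution to 0.5 µM leaves only about 15% of sites filled.

1. Make a SUMO–UPA virus, with SUMO joined directly to residue 1213. This is the change that matters most. Leave no linker, so that the cells' SUMO proteases expose the native N-terminus that enters DPP9's active site.
2. Preferably switch to M1184V FIIND, which stays almost entirely monomeric. Wild type works, but also gives largely uncleaved oligomers that coelute with some DPP9.
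3. Coinfect with protease-cleavable GST–FIIND, DPP9, and SUMO–UPA. Grow a matched culture without SUMO–UPA.
4. Capture both preparations through GST, cut off the tag, and run gel filtration. Discard the void and oligomer fractions.
5. Reinject each at 0.5–1 mg/ml for SEC–MALS. Expect a double peak from the three-virus sample, and fit its parts separately.
6. Allow 200 kDa per DPP9 dimer, 35 per FIIND, and 18 per UPA. A leading peak of 250–265 kDa fits one FIIND and one UPA per dimer. Loading both protomers would give about 306 kDa.

Other groups have had mixed results, so confirm that the heavier species depends on added UPA in your hands. Treat the stoichiometry as an inference from partly resolved peaks, since occupancy may differ at other concentrations or on cryo-EM grids.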